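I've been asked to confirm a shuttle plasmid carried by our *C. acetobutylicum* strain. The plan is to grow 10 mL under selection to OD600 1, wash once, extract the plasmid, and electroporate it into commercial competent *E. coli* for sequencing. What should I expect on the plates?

A dense culture followed by electroporation sounds familiar. Cells collected late can transform poorly, perhaps because they take up less DNA. With *C. acetobutylicum* as recipient, harvesting five times the volume at OD600 0.2–0.25 and washing twice can help greatly, though labs disagree and I'd have to check the gain.

But that problem requires the harvested cells to be the ones receiving DNA. Mine already contain the plasmid and are going to be lysed. All the uptake is done by the purchased *E. coli*.

Given a decent extraction, I expect enough colonies to sequence. I'll harvest at OD600 1, wash once, purify the plasmid, pulse according to the supplier's instructions and pick a few clones.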